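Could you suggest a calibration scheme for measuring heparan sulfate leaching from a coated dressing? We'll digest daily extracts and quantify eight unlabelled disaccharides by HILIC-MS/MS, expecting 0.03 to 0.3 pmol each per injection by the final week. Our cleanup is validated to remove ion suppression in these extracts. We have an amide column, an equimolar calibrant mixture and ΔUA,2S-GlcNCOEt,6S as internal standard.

Most people would worry about matrix suppression, which your cleanup already covers. What concerns me is adding a fixed quantity of a close chemical relative to dwindling samples. A reference compound can bring a little signal into its relative's channel, and that contribution stays when the real analyte has gone.

For you, the exposed channel is ΔUA,2S-GlcNAc,6S, a single CH₂ away from the standard. Late extracts would read high, suggesting that the dressing keeps shedding material rich in this unit.

Build the calibration around the possibility that your standard sets this analyte's floor. A spike near 0.17 pmol can leave it needing about 0.25 pmol, tenfold more than the others, probably because of an N-acetyl impurity.

Run solvent and replicate standard-only blanks first, testing several spikes, and choose the least that gives precise areas. Match it in extracts and calibrants. Fit R, the analyte's summed fragment area divided by the standard's area, against amount, with several levels from 0.025 to 0.25 pmol. Estimate each quantification limit as 10s/slope, where s is the standard deviation of R in spiked blanks, and confirm it with replicate low standards.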